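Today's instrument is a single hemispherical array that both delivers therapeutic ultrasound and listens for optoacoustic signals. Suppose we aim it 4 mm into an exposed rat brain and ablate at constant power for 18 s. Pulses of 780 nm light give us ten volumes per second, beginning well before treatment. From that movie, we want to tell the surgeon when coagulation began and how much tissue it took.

Your instinct is to outline whatever brightened most. But signal is the Grüneisen parameter times absorption times fluence. Warming raises the first factor, while coagulation increases scattering and probably shuts light out. So the center climbs, then sinks with the power still on, and its neighbors can finish brighter. Look for that interrupted climb.

Convert each voxel to (S − B)/B, with B its median over 10 s of baseline. Drop voxels that sink from the outset. Average the rest in shells 0.25–0.5 mm thick, using r = √(x² + y² + (z/h)²), where z follows the beam and h is axial over lateral focal width. The innermost shell's downturn is your probable onset.

Now fit A(1 − exp(−t/τ)) to each shell, using only those 18 s. A shell counts as lesioned if it rose above noise, broke off, and gives R² < 0.95. Evaluate (4/3)πhr³ at both edges of the outermost such shell for a coarse volume range.

Laboratories report mixed results, so on your own array, check that untreated regions stay flat and calibrate the cutoff against histology.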